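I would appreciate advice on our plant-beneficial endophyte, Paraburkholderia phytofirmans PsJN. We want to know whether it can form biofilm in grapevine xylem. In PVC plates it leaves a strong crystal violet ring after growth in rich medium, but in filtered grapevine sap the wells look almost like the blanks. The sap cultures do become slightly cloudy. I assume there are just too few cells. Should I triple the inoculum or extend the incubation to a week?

Test the surface first. PVC lacks the vessel wall's cellulose, so your negative may be false. Coat glass with carboxymethyl cellulose–dopamine conjugate at 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Leave it overnight at 37°C and rinse three times. Compare coated and bare glass in both media, measuring growth and the fraction of area stained. Include matching cell-free blanks, since the coating may bind dye. Coverage in sap can rise severalfold, but the coating is untested for PsJN and on PVC, so let this comparison decide.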